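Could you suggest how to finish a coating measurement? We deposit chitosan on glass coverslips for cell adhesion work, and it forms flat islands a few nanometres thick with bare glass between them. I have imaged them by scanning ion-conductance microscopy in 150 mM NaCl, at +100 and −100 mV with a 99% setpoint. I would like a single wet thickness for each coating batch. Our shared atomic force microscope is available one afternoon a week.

Book that afternoon and measure the island edges in the same solution at about 100 pN.

Your existing heights include the difference between the pipette's standoff over chitosan and over glass, which carry different charges. Even at this salt concentration, the error can rival the coating's thickness. Taking the mean of both polarities will not remove it. Standoff is greatest near zero charge and shrinks for either sign, so the more strongly charged surface still looks too low.

Keep the scans as charge maps. Level and align them, then calculate Δh = h(−100) − h(+100). At your settings, with an inner pipette radius of 10–50 nm, σ_chitosan − σ_glass ≈ 5.8 Δh, in mC/m² for Δh in nm.

If an island has terraces that vanish in the difference image, their charges match and you can read those steps directly, although they do not give the height above glass.

This treatment rests on gel-phase lipids on mica, so regard the charge of a swollen polymer as approximate and report the force microscopy thickness.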